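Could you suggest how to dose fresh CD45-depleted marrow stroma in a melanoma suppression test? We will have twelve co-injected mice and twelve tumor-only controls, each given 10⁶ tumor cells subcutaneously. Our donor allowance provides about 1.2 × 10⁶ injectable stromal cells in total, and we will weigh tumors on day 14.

The natural choice is to give everything you have, which is risky wherever a larger dose can do less. With these cells, for reasons unknown, suppression can dwindle at equal numbers with the tumor cells and vanish at twice that. But this requires around a million stromal cells per mouse or more. Your whole supply, shared among twelve, comes to 10⁵ each, or one per ten tumor cells, which is the recommended starting point.

Go ahead and divide the harvest evenly, holding none back, and mix each share with its tumor cells before injection. Not every lab sees suppression, so check it against your controls and confirm any effect with a second harvest.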